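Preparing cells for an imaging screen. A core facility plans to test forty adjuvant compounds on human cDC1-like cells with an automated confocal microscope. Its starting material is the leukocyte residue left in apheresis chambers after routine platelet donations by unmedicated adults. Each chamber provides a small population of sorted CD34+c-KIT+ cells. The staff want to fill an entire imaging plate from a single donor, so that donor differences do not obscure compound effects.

Although collected by apheresis, these progenitors are non-mobilized. The customary sequence of cytokine expansion followed by OP9-based differentiation may therefore leave the plate mostly empty. Instead, seed them immediately, with FLT3L and supporting cytokines, onto irradiated feeders comprising three human marrow mesenchymal stromal cells for every OP9-hDLL1 cell. Total numbers rise about a hundredfold within three weeks, roughly an order of magnitude beyond all-mouse stroma, and the cDC1-like share improves. Because this advantage is not seen as necessary in every laboratory and results are mixed, verify the sorted yield from one chamber before booking the screen.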